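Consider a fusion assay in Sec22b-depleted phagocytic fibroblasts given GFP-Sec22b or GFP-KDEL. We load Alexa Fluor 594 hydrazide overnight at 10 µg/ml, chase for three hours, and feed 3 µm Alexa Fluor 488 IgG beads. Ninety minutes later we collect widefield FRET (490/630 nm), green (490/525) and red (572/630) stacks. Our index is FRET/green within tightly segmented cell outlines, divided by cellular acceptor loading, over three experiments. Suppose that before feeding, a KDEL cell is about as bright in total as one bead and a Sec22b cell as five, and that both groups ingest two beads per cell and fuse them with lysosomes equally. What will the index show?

With equal uptake and fusion, we might expect equal indices, since dividing by green should correct for the number of beads. However, GFP also emits in that channel, and our outlines include the whole cell. Would it contribute enough to matter? In units of one bead's brightness, a KDEL cell gives 1 + 2 = 3, while a Sec22b cell gives 5 + 2 = 7. The same true FRET signal and acceptor loading then make the Sec22b index roughly 3/7, or 43%, of the KDEL value. Donor quenching and green bleed-through into the FRET channel would shift that figure, but we cannot count on them to close the gap, and three experiments will simply repeat the bias.

The index will therefore falsely suggest that Sec22b suppresses fusion. We should measure within bead masks, subtract local GFP background and correct for spectral bleed-through. Because GFP-labelled ER can lie against phagosomes, the cleaner solution is to use constructs without a green tag, so that our denominator comes from the beads.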